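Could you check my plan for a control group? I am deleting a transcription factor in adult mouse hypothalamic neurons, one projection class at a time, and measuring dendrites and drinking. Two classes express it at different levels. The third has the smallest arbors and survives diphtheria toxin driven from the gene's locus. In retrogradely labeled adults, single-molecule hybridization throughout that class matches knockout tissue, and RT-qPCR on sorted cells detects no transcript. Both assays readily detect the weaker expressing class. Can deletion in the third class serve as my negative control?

Yes, that is a sound control, and I would expect its dendrites and the animals' drinking to stay normal.

I would hesitate if ablation were your only evidence. Neurons with a little expression can escape killing and still need the factor, in which case deletion can shrink even the smallest class. Your two assays settle this, because they detect weak expression elsewhere and find none in these neurons at the age when you will delete the gene.

Run the ordinary comparison. Give floxed mice and wild-type littermates the same projection-restricted Cre treatment, and wait the same interval for every group. Verify the injection sites and confirm that recombination stayed within the intended class, since spread into an expressing class could alter drinking.

Record water intake under identical housing conditions. Then count labeled neurons and trace arbors from matched regions with the genotypes concealed. Compare per-mouse averages and report confidence intervals, so readers can see how large a change you have excluded. You do not need any further search for faint expression.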